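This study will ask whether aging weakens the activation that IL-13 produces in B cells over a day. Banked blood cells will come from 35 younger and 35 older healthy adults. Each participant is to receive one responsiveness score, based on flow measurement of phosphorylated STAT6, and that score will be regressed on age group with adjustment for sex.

The natural first choice is to put pSTAT6 straight into the regression. However, occasional donors combine a high early signal with failed CD23 induction. Donor evidence is scant, but such participants would receive inflated scores and could distort the estimated age effect. We will therefore settle the outcome variable before examining age.

Negatively selected B cells from every participant will be cultured with 20 ng/mL IL-13 and in medium alone. We will measure pSTAT6 in a sample at 30 minutes, then viability, CD19 and CD23 after one day. Induction will be the treated minus the untreated CD23-positive percentage among live B cells at that harvest. Day-zero CD23 is unsuitable for subtraction because it varies greatly and drops quickly in unstimulated cells.

Induction will be plotted against pSTAT6, and conflicting results will be retested. If the measures agree, the regression will use pSTAT6. If conflicts recur in viable cells, it will use CD23 induction, because our hypothesis concerns later activation.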